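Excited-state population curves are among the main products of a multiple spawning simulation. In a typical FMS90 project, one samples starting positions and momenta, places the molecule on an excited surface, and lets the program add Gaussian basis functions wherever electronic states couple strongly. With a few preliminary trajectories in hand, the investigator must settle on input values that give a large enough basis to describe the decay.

Some thresholds can be converged by pushing them in one direction, but the overlap threshold, omax, cannot. A new function, called the child, is accepted only if its overlaps S meet two conditions:

- At the spawning point, |S(parent, child)| > omax.
- After back-propagation to the start of spawning mode, |S(child, existing)| < omax.

Relaxing either condition necessarily tightens the other. Near 0.9, useful children fail for being too unlike their parents, while near 0.1 they are discarded as redundant. Either loss can make decay artificially slow without disturbing norm or energy conservation.

One should therefore choose omax between 0.4 and 0.6 and report the populations obtained there. Because this interval is empirical and rests on few systems, repeat the calculation at its ends with identical initial conditions. Agreement demonstrates stability, although accuracy must be judged against exact quantum dynamics where that is affordable.

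The coupling threshold, csthresh, does converge as it decreases, and it can influence populations more strongly. Plot coupling magnitudes from low-threshold pilot runs, and set it so that spawning begins at the onset of each peak.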